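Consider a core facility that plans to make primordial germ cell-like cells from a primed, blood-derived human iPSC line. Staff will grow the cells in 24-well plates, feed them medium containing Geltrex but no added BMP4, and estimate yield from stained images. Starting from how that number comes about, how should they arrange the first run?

Start with 4% Geltrex 2 hours after seeding, and run a 24-hour overlay next to it. The design follows from what determines the count.

First, yield equals cells co-expressing TFAP2C, NANOG and SOX17 divided by total cells. Amnion-like cells induce these in neighbouring stem cells, yet amnion-like cells arise on either schedule, so tissue appearance cannot substitute for markers.

Second, the numerator reflects the culture's history. Early overlays give a few percent by day 3. The convenient next-day overlay gives chiefly epiblast-like or amniotic structures on day 5, with no germ cell-like cells.

Third, those histories differ in overlay time, observation day and overlap with ROCK inhibitor, which makes timing only the likely cause. Hence the early recipe should be copied whole, and both groups scored on both days.

Accordingly, distribute one suspension at 30,000 cells/cm² on 1% Geltrex in mTeSR with 10 µM Y-27632. Retain the inhibitor during the early overlay. From 24 hours, give everything inhibitor-free 4% Geltrex daily. Read late catch-up as delayed induction, and standardise on the early schedule if it clearly leads on days 3 and 5.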